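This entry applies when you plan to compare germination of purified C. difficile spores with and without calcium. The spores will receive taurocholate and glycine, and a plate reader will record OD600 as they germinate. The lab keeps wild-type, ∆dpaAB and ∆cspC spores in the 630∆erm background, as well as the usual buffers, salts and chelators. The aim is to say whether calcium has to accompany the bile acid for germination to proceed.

1. Make ordinary buffer containing 50 mM HEPES and 100 mM NaCl at pH 7.5. Leave out both calcium and chelators, and label it "no added calcium." This step matters most. Our spores germinate in taurocholate and glycine without added calcium, but EGTA inhibits them at just 2–10 µM. Chelation disrupts every process that uses trace calcium, so it cannot show whether calcium is needed as a co-germinant.

2. Use ∆dpaAB spores, which lack the calcium dipicolinate store. They still germinate, though more slowly. Wild-type spores release calcium that stimulates their neighbors.

3. Add 0.2% taurocholate and 50 mM glycine, and read at 37°C. Expect OD600 to fall only 10–15% in an hour. Keep the full glycine dose, because less can hide the response.

4. Run nongerminating ∆cspC spores alongside, since settling also changes OD600. Confirm weak responses by time-lapse microscopy or a blot for SleC cleavage.

5. In separate wells, titrate EGTA and find the lowest dose that largely blocks germination. These wells address a different question, which is whether a trace metal is needed at all.

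6. At that dose, compare no addition, EGTA, equimolar CaCl2, and both together. The calcium-only well shows whether the add-back stimulates by itself. At 5 µM it gives no extra stimulation, although it partly reverses the EGTA block.

7. If your protocol already uses depleted buffer, test one batch of ∆dpaAB spores in it and in ordinary buffer with identical germinants. Germination only in ordinary buffer means the treatment is creating your negative. Do this for Chelex too, since the block established for EGTA has not been established for resins.

8. Word the conclusion to match the test. Trace calcium remains in ordinary buffer and might still signal alongside glycine. When ∆dpaAB spores germinate there, record that added calcium and the spore's store are dispensable.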